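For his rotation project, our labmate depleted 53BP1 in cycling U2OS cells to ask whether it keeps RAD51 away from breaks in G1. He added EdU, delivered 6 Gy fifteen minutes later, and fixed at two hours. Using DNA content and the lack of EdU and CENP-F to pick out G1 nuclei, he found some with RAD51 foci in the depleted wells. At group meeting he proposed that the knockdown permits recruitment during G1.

Those foci could instead belong to cells damaged in G2/M that divided before he fixed them. Having already finished replication, such cells would miss the EdU and yield convincing G1 daughters. To separate the explanations, he needs nocodazole and vehicle arms for both control and depleted cells, each with its own sham. The drug, titrated from 50 ng/mL to stop division, must be present from an hour before irradiation through to fixation, and must spare S/G2 foci. With mitotic and G2-content nuclei excluded, only a radiation-induced G1 signal that withstands the block supports his proposal.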